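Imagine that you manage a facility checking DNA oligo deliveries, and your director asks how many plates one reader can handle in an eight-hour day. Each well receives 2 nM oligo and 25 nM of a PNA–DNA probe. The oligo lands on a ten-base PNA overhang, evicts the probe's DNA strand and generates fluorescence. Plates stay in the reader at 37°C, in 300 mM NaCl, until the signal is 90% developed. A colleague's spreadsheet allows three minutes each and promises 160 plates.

That promise depends on a rate constant. Three minutes is generous for DNA invading an all-DNA duplex at a million per molar per second. Evicting DNA from PNA is much slower, probably because those pairs are so hard to break. A ten-base toehold only approaches a hundred thousand. And do keep all ten, because here the rate has not levelled off at six.

Now let us redo the arithmetic. The time to 90% is 2.3 divided by k times the probe concentration. With 25 nM and k at 10⁵, we get about 15 minutes. Allow for a slower probe, at 3 × 10⁴, and we get 51. Your reader therefore handles roughly nine to thirty plates, before loading time. At three minutes, perfectly good oligos would show about a third of their signal or less.

The evidence behind these constants covers few sequences. Before quoting a capacity, follow one pure oligo for two hours, verify its endpoint independently and fit an exponential. Divide 2.3 by the fitted decay constant, and build the schedule on that time.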